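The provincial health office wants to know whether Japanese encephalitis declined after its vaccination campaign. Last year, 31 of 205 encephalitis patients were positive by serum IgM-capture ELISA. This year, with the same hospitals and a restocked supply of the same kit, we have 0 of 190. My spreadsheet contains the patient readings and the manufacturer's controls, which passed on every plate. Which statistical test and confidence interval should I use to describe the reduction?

Before calculating a reduction, establish that this year's kits could detect a case. Your positives disappeared when the supply changed, and nothing you list proves that the whole assay worked.

Certain kits use biotinylated IgM as positive and cutoff controls. This links the plate straight to the streptavidin-enzyme and stays in range after the antigen or detection antibody fails. Ignoring false positives, apparent prevalence = true prevalence × sensitivity. With zero sensitivity, you would see zero cases whatever the campaign achieved.

1. Mark this year's negatives as unverified, and match each plate to its lot.

2. Assemble 8 to 10 independently confirmed sera, including negatives and both weak and strong Japanese encephalitis IgM positives. Test them with this year's lot and, if possible, one known to work. This detects gross failure but is too few to estimate sensitivity.

3. Establish what the supplied controls are, as the frequency of this design is unknown. If they still signal with antigen and detection antibody left out, they cannot vouch for either.

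4. Retest this year's specimens with a verified lot, including a confirmed weak positive and a negative in each run. Count negatives only from runs where that positive is detected. Another validated assay or a reference laboratory will also serve.

5. If the restocked lot was faulty, inform the manufacturer and correct the hospitals' reports. No statistical adjustment can recover the missed cases.

6. Compare the verified proportions using Fisher's exact test, and give an exact binomial interval for each. If zero holds, the one-sided 95% upper limit is approximately 3/n, or 1.6% for 190 patients.

Even then, check that sampling times were comparable, since early sera may lack IgM, and allow for cross-reaction with dengue. A verified decline would be consistent with a campaign effect, although two years alone cannot establish the cause.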